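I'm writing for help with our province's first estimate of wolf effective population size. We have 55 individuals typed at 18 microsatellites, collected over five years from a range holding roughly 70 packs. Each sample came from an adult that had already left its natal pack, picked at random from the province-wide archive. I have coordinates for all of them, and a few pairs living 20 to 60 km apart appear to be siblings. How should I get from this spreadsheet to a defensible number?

Most people would start by putting all 55 genotypes into COLONY, and here that is the right choice.

Extra care is needed when a survey captures nearly whole packs, including offspring that have not left home. Those datasets are thinned of close kin within about one territory, and extending the distance much farther can push Ne down substantially. Your animals are randomly chosen adults that had already dispersed. You have no resident litters to thin and therefore no distance to tune. The siblings you found are legitimate evidence of how many parents produced this generation.

Proceed as follows.

1. Confirm that each genotype represents a different wolf. A duplicate with a scoring error can pass for a sibling.
2. Screen the loci for null alleles and missing data, and estimate error rates from replicate typing.
3. Check that the animals belong to roughly one generation, about five years. Use any age records to identify possible parents and offspring, which could be mistaken for siblings.
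4. Enter the genotypes without filtering siblings by location. Removing those pairs would erase information and tend to bias Ne upward.
5. Select the full-likelihood method and a mating system that fits your field records. Monogamy is usual for wolves, but allow multiple mates if partner replacement is common.
6. Run several random seeds, lengthening the runs if the inferred families or estimates disagree.
7. Check that your sample size is of the same order as the estimate. If Ne is much larger, type more dispersed adults.
8. Compare the answer with your 70 packs. Pack number is a rough guide for European wolves, so treat it as a plausibility check.

Report Ne with its confidence interval, the sample size, the years covered and the mating assumptions. State how the adults were chosen, so readers can see why you retained the siblings.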